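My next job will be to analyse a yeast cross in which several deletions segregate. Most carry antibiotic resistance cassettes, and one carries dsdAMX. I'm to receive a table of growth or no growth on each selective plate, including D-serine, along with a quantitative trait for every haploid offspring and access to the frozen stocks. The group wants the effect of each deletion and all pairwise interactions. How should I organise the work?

I shouldn't treat all the genotype columns as equally reliable. The antibiotic columns can stand, but I'll budget for 10%, perhaps 20%, wrong entries under dsdAMX. A lone cross at one locus supports those numbers, so our stocks will have to decide.

For balanced alleles and random, symmetric errors at rate e, coefficients involving that locus scale by about 1 − 2e. I could lose 20–40% of an interaction. The table won't reassure me, as correct parents and an even split are both compatible with miscalls.

First I'll request PCR for the native and deleted alleles in both parents and 40 varied offspring, half from each D-serine class. If a discrepancy holds up on repeat, everyone gets typed and the medium gets reviewed. If there are none, the 3/n rule gives a 95% ceiling near 7.5%, and I'll extend the sample if our interactions need better.

Should PCR prove impossible, I'll mark that locus provisional and report only the conclusions that survive 10–20% misclassification there.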